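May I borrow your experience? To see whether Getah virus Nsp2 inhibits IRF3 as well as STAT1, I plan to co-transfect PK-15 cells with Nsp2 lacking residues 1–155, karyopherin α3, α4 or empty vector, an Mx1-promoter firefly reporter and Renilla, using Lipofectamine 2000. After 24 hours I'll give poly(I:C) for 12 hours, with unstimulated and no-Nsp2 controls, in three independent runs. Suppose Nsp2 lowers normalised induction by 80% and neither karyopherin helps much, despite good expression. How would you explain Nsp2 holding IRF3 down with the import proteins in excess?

Let me trace what drives that reporter. Poly(I:C) activates IRF3, the cells secrete interferon, and interferon switches on Mx1 through STAT1, STAT2 and IRF9. Mx1 therefore sits downstream of STAT1, and if your truncated Nsp2 still blocks STAT1, induction could fall 80% with IRF3 working normally. Karyopherins α3 and α4 import IRF3, whereas STAT1 mainly uses α1 (KPNA1), so their failure to rescue fits too.

I wouldn't conclude that IRF3 is being held down at all, because STAT1 inhibition alone could explain everything. To find out, repeat the rescue with an IRF3-specific PRDIII-I reporter, and check IRF3 phosphorylation and nuclear entry.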